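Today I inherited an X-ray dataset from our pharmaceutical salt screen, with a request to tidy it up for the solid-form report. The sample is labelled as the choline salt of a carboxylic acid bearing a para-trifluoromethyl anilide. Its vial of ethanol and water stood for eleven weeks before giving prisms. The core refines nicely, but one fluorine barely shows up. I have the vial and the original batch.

Eleven wet weeks, a basic salt and a para NH make me wonder whether CF₃ has become COOH. Precedent is slim, but restrained, split fluorines could disguise the wrong compound, so identity comes first.

I will omit the fluorines and read the difference map. Two peaks roughly 123° apart on a planar carbon would suggest carboxyl, whereas three near 106°, or a ring, would support CF₃. I will also compare liquor, washed prisms and original batch by high-resolution negative electrospray, seeking a 23.998 Da loss. I will model disorder only if fluorine survives both checks.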